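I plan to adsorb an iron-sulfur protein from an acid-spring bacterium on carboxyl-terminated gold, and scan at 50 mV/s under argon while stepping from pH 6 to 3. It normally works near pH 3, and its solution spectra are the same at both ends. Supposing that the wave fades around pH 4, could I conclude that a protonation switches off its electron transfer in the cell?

You would be attributing to the protein a behaviour measured in a combination of protein and support. Adsorbed proteins can lose activity irreversibly at an acidity they tolerate when free, even their native one. Structural change on the surface is the probable reason.

Here the coated gold could be setting the threshold, so your apparent physiological switch might not exist in the bacterium. The evidence for such failures is narrow and some proteins escape them, so for yours this is a suspicion. Simple desorption could also make the wave fade.

Don't assume that the descent can be undone. Take a separate film to each lower pH, return it to 6, and calculate the fraction of its baseline-subtracted peak area that survives. A reversible switch should recover as well as a control given the same exchanges at pH 6.

If it doesn't, repeat under a dialysis membrane to prevent escape, and add salt to test for reversible electrostatic effects. Persistent loss, with intact solution spectra, implicates the surface. Surface infrared spectroscopy should show whether protein remains, although a shifted amide I band can reflect orientation as well as structure. In that case, report the threshold as the working limit of this protein on this monolayer.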